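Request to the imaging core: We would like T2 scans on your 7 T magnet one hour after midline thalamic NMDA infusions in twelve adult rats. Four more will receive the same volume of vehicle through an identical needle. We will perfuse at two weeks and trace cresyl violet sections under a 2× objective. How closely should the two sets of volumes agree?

Reply: Most people worry that injected fluid will itself look like a lesion, but your vehicle rats will reveal that contribution, normally just a trace.

My concern is that neither measurement is specific to lost neurons. Methods that also register the response to damage can misplace its boundary in either direction. The scan probably includes swollen tissue that survives, whereas glia stained by cresyl violet can make dead territory look occupied. Expect a wide gap, easily mistaken for recovery.

One-hour brightness, which is already at its peak, averages roughly five times the final lesion. Your tracing may capture only half of that lesion, and less with longer survival. Use our scans to separate successes from failures, and measure damage with NeuN on every fourth 40 µm section, including gliosis within the outline. Not all labs find these discrepancies, so stain adjacent series both ways in your first brains, measuring an undamaged structure too to exclude unequal shrinkage.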